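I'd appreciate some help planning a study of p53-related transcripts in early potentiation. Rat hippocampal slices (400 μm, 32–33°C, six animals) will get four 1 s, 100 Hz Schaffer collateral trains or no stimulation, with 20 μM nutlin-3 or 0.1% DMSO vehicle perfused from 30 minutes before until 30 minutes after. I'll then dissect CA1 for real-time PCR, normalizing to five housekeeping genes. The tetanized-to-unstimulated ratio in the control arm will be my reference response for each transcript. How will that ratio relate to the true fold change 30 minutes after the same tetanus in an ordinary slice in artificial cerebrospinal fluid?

Let's write the two ratios side by side. We measure tetanized over unstimulated in DMSO, and we want tetanized over unstimulated in ordinary medium. Any solvent effect that scales a transcript equally in both conditions cancels, so DMSO has to change the response to the tetanus itself to mislead us.

Could it? At 0.1% we have about 14 mM, adding roughly 5% to a medium of 300 mOsm. DMSO crosses membranes readily and should equilibrate through the 200 μm to the slice centre within minutes, so the osmotic transient is over well before we stimulate at 30 minutes. Marked membrane and transcriptional effects generally need concentrations nearer 1% or above. Small changes in excitability are possible, but our 400 pulses are well above the usual induction threshold. To turn a twofold response into 1.5-fold, the solvent would have to remove half the induction, which is unlikely with this dose for one hour.

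Next we compare the clocks. Calcium signalling takes seconds to minutes, and polymerase travels at roughly 2–4 kb per minute, so short immediate early transcripts can accumulate by 30 minutes while long or indirectly induced ones may barely move. Housekeeping messages generally last hours, keeping our denominator steady. The ordinary slice runs on the same clocks.

Finally, CA1 includes glia and neurons we never recruited. If cells supplying a fifth of a transcript triple it, we see only 1.4-fold overall. That understates the change per responding cell, but the dilution is the same without DMSO.

We should therefore expect the vehicle ratio to approximately equal the true CA1 fold change in an ordinary slice at 30 minutes, within experimental scatter. We can use it without correction as the reference for nutlin-3.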